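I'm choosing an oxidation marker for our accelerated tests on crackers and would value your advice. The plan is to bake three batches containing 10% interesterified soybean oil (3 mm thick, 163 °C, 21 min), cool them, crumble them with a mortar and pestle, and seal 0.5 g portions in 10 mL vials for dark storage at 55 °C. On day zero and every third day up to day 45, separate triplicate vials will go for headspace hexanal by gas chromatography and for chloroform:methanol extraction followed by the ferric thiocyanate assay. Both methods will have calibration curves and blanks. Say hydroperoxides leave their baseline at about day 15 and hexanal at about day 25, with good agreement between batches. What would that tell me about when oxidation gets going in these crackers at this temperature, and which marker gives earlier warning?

Unsaturated oil first oxidises slowly while its antioxidants are used up, and then hydroperoxides accumulate rapidly. The thiocyanate assay measures these primary products, whereas hexanal forms later, when linoleate hydroperoxides break down.

A sealed vial could distort that sequence if it ran out of oxygen. However, yours holds roughly 80 µmol of oxygen for 50 mg of oil, enough for about 1,600 mmol of hydroperoxide per kilogram. Onset appears at a tiny fraction of that, so oxygen supply will not set either lag time.

Your result would therefore mean that the lag phase in these crumbled crackers lasts about 15 days at 55 °C, with breakdown to volatile aldehydes becoming measurable about ten days later. Sampling every third day places each onset to within roughly three days, so the gap is well resolved, and agreement between batches shows that it is reproducible. Hydroperoxides give the earlier warning and are the marker to choose for detecting onset, while hexanal tells you when the compounds behind rancid odour begin to build.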